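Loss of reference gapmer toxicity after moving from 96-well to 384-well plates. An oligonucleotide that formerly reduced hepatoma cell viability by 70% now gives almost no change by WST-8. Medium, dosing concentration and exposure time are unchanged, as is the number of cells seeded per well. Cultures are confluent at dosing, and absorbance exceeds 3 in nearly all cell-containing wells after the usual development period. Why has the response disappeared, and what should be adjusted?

There are almost certainly too many cells per well. A 384-well has roughly a fifth to a third of the growth area of a 96-well, so the same cell number gives three to five times the density. This has two consequences, and both probably apply.

1. The readout is saturated. Absorbance above 3 is beyond the useful range of most readers, so even substantial cell loss can go unseen. Use WST-8 at 10% of the medium volume and read at 30, 60 and 120 minutes, choosing the time when untreated wells reach about 1 to 1.5 at 450 nm.
2. The cells are less sensitive. Confluent cultures receive less oligonucleotide per cell and often take it up less effectively. Untreated cells also have no room to grow, which hides any growth inhibition. Scale seeding by the manufacturer's stated growth area, typically to 1,000 to 2,500 cells in 40 to 50 µL, aiming for 30 to 50% confluence at dosing or whatever worked before.

To separate the two quickly, develop a treated plate at the current density for only 10 to 20 minutes and inspect it under the microscope. If the response reappears with readings in range, saturation was hiding it. If treated cells look healthy and still match the controls, crowding has also reduced the toxicity itself.

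Then run one optimisation plate with 500, 1,000, 2,000 and 4,000 cells per well. At each density, include vehicle, a non-toxic gapmer, a reference gapmer dilution series and a complete-kill control, plus cell-free blanks. Choose a density that restores roughly 70% loss, keeps untreated cells just below confluence at the endpoint and gives a Z′ above 0.5. Fill the outer wells with PBS, because evaporation matters more in this format.

If the response remains weak, measure target knockdown to check delivery and, if you transfect, retitrate the lipid for the new cell number. If knockdown is normal, try an ATP or caspase 3/7 luminescence readout, with a 96-well plate alongside as the benchmark.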